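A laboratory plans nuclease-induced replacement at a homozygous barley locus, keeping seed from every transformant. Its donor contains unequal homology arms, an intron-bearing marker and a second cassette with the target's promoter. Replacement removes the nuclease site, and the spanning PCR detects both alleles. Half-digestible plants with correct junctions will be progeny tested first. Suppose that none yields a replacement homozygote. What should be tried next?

The parents would have been chosen for a size signature that need not be unique. When different things share a signature, it tends to be assigned to the most familiar, and testing more of the same repeats the mistake. An oligonucleotide drug in an albumin-sized plasma fraction, for example, seems bound to albumin, although it can remain there without albumin, possibly on similarly sized proteins.

Here the expected signature can come from donor that recombines through the duplicated promoter and integrates randomly, or from a chimeric parent. Failure of these families would therefore not show that targeting had failed, and starting again could waste true events already in storage.

The next sowing should come from parents whose amplicons were completely resistant and which gave any junction, including those rejected as too long. End joining on one side can lengthen a real targeting junction. Resistance probably identifies strong, early cutting, although few events support this and it guarantees nothing. Test about twelve offspring per parent, which gives a 97% chance of a replacement homozygote from a nonchimeric heterozygote. Find those that lack the original allele but retain the junction, sequence their spanning product, and check both ends by blotting and long-range PCR.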